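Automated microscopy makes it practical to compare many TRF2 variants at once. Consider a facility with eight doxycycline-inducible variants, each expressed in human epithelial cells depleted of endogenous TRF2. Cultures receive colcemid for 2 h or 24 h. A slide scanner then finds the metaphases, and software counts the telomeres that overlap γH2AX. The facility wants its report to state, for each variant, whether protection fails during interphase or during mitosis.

The scanner needs one more slide for every variant, carrying untreated interphase nuclei.

It is tempting to label the 2 h count "interphase" and the later increase "mitotic". Those labels rely on telomeres staying protected for about the first four hours of arrest. TRF2 helps set that delay, and a single substitution can apparently shorten it. Foci formed early in mitosis would then be reported as interphase damage, potentially misplacing the variant's whole 2 h excess. Scanning more metaphases cannot correct this.

Set up the run as follows.

1. Include control cells, depleted cells with empty vector, and a wild-type rescue alongside the variants.
2. From each line, prepare untreated nuclei and spreads after 2 h and 24 h in 100 ng/mL colcemid. Scoring 45, 15 and 30 cells, respectively, in each of three biological replicates is workable.
3. Verify that the software detects more damaged telomeres in nuclei after depletion, and that wild-type TRF2 suppresses them. Otherwise, a normal nuclear count tells you nothing.
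4. For each slide type and replicate, calculate excess = variant mean − wild-type rescue mean. Never subtract nuclear counts from spread counts, since detection and the resolution of sister telomeres differ.
5. Assign the report entry from all three excesses.

| Where the excess appears | Report entry |
|---|---|
| In nuclei | The 2 h foci may be at least partly inherited. |
| At 2 h, with normal nuclei | Mitotic deprotection is accelerated, and the later increase misses its early part. |
| At 24 h only | Prolonged arrest is still needed, and 24 h minus 2 h remains reasonable. |

Use the control cells to define the normal arrest response, because overexpressed wild-type TRF2 suppresses foci even at 24 h.

Evidence for early onset is limited and comes from fixed cells. If a brief late-G2 defect would alter the conclusion, score G2 nuclei separately and add shorter arrests.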